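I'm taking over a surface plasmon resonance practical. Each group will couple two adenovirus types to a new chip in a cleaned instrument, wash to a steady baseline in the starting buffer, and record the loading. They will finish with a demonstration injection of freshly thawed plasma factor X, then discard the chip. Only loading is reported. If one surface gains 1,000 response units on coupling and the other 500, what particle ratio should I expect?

A bulk refractive index shift would be the common worry, but the readings before and after coupling are in the same buffer. I also notice one purchased protein going over unlike samples, where an unlisted impurity can affect one sample and pass for a real difference. Plasma factor X can carry active Xa, which disturbs binding measurements on some adenovirus types only. That is why affinity comparisons call for the inhibitor GGACK, at 125 µM for 30 minutes on ice, followed by dialysis.

To bias a number, though, Xa has to arrive before that number is taken. It may well affect the closing demonstration, but loading is already recorded by then, and nobody reuses the chip.

Response follows bound mass, and the particles have similar masses, so I expect roughly two to one. I'll have the students compare their baseline gains, and simply thaw and dilute the factor X as planned.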